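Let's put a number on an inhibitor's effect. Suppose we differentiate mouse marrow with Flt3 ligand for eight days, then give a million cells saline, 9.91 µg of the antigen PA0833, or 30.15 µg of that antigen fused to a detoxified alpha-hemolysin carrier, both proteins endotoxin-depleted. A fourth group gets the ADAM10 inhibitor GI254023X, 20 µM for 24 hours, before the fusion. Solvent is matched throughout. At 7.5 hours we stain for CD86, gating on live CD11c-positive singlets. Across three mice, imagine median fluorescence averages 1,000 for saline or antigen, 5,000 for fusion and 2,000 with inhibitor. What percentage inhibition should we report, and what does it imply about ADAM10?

We first subtract the baseline. The fusion adds 4,000 fluorescence units, and with inhibitor it adds 1,000, so three quarters of the induced signal is lost. Now we ask what else each ingredient could be doing.

Could toxicity explain it? The carrier is detoxified, solvent is matched, and we measure a per-cell median among live singlets. Simply losing cells would not lower that. Death would have to remove responders selectively or leave survivors badly impaired, which is not the likeliest explanation, and our live-cell counts can help check it.

The proteins could carry bacterial stimulants, and we add about three times more fusion by mass. Endotoxin depletion makes this less likely, although the inactive antigen cannot vouch for a separately purified fusion.

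The inhibitor is the larger issue. GI254023X prefers ADAM10 over ADAM17 by roughly a hundredfold, but its enzyme potencies are around 5 nM and 0.5 µM, respectively. Even allowing for weaker activity in cells, 20 µM may inhibit ADAM17 and some matrix metalloproteinases. Also, a full day of ADAM10 blockade interferes with Notch signalling and shedding, which can change dendritic cell state before the fusion arrives. Either could lower CD86 induction without blocking recognition of the carrier. Still, ADAM10 is the established alpha-hemolysin receptor, so it remains the leading candidate, and these alternatives would need to be strong to explain the entire drop.

We report 75% inhibition of the fusion-induced CD86 increase, calculated as 100 × (5,000 − 2,000)/(5,000 − 1,000), assuming the inhibitor leaves baseline unchanged. The raw 60% drop includes baseline fluorescence. This supports a substantial ADAM10 contribution, without showing that exactly 75% of the response runs through it or that the remainder is independent. To claim a carrier-specific receptor mechanism, we would add inhibitor alone and an unrelated stimulus such as CpG with and without inhibitor, then confirm genetically.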